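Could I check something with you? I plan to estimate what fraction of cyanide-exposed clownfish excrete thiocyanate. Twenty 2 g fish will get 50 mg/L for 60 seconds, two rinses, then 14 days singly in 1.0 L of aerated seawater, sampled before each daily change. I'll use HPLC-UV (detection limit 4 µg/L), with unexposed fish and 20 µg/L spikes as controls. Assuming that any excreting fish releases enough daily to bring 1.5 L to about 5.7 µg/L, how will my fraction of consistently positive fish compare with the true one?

Let's convert the assumption to an amount. We have 5.7 µg/L multiplied by 1.5 L, or about 8.6 µg daily. In your 1.0 L vessels, that gives about 8.6 µg/L just before the water change.

Could we miss that with a detection limit of 4 µg/L? We would need to lose more than half the signal, and thiocyanate is nonvolatile and reasonably stable in ordinary aerated seawater. If the limit represents roughly three standard deviations of noise, our expected reading is more than three further deviations above it. Misses should be rare even across 14 samples per fish. We do need that limit to apply in seawater, and a spike near 8 µg/L would check this more directly than one at 20.

We should also look at the size of the assumed output. Fourteen days gives about 120 µg of thiocyanate, requiring about 54 µg of cyanide, or 27 mg/kg. That is all the cyanide in roughly 1 mL of bath, a very large uptake for a 2 g fish in one minute. Real excretion could well be smaller or briefer, although that would be a departure from your premise.

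Under your stated assumption, we should get a consistently positive fraction that closely matches the true excreting fraction, with no appreciable undercount from the detection limit. If few or none are positive, we should report the fraction releasing at least about 4 µg daily and revisit the assumed output before calling the others non-excretors.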